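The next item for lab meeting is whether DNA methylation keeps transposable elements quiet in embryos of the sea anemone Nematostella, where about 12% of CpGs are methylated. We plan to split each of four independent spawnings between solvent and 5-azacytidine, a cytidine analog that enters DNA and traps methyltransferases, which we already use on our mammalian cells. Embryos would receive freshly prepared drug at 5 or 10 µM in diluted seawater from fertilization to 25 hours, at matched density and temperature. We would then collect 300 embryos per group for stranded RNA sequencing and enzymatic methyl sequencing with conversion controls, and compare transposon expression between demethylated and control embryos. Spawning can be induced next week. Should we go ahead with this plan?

Your comparison needs the treated embryos to differ from controls mainly in methylation, so the question is what else could move transposon RNA. Genetic background could, but splitting each spawning takes care of that. A starting level of 12% might seem too low to measure a loss, but enzymatic sequencing with conversion controls should resolve it easily. The drug decays in water, yet early cleavage is rapid, and your methylation data would expose an ineffective treatment.

The way the drug works is harder to dismiss. Trapping a methyltransferase leaves a protein covalently attached to DNA, which obstructs replication. I also know from its pharmacology that much of the 5-azacytidine enters RNA and disturbs translation. A mammalian culture can pause and recover, whereas your embryos must get through rapid divisions, genome activation and gastrulation during exposure. There is a substantial risk that any dose which demethylates them will also damage or delay them.

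Could the sequencing separate those effects? Probably not, because transposon expression responds to both DNA damage and developmental stage. Having two doses would not help, since toxicity and demethylation should rise together, and matching stages would correct for delay while leaving the damage. You could therefore see lower methylation and higher transposon expression in all four spawnings without one having caused the other.

That points to removing methylation by a gentler route. GSK-3484862 inhibits the maintenance enzyme DNMT1 without entering nucleic acids or forming covalent adducts. It was developed against the mammalian enzyme, so conservation makes activity in Nematostella plausible, but you would need to establish it.

I am fairly confident that the plan as written would be hard to interpret, and I would replace the drug before going ahead. Use next week's spawning for a small GSK-3484862 dose series, with shallow methyl sequencing, to find a concentration that removes most methylation while embryos gastrulate on schedule. Then run your four split spawnings at that dose.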